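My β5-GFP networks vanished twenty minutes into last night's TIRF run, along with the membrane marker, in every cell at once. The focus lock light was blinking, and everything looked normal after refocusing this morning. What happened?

Almost certainly the focus lock lost the coverslip and the microscope drifted out of focus. TIRF excites only the first 100 to 200 nm above the glass and the objective has a very shallow depth of field, so a small drift can wipe out the image. Both markers vanishing in every cell, the blinking light and the recovery on refocusing all point to that, rather than bleaching or real network disassembly.

The likeliest trigger at twenty minutes is thermal drift carrying the focus beyond the lock's range. Warm the chamber, objective and holder for at least an hour, then let the dish settle on the stage for 20 to 30 minutes before engaging the lock.

Next is an oil problem, either a bubble or too little oil, especially if you were visiting several positions. Clean the objective and dish, apply fresh oil suited to 37°C, keep positions close together and slow the stage. The other possibility is that the dish shifted or was tilted, so seat it flat, clamp it and make sure no tubing pulls on the lid.

To tell these apart, look at the last few frames and the z log, if there is one. Gradual blurring or steadily changing z suggests thermal drift. Sudden loss after a stage move suggests oil or tilt, while a sideways jump suggests the dish moved.

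Before the next overnight run, do a 30 to 45 minute test with the same positions, and enable automatic focus search if your system has it. If the lock still drops, use a single position and ask the facility to check it. Last night's frames from before the drift should still be usable.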